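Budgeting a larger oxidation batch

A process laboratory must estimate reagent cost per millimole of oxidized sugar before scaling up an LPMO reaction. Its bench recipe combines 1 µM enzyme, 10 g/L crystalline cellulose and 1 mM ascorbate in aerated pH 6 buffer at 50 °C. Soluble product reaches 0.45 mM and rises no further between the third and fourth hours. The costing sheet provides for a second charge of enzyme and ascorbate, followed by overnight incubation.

The second charge should be tested before it is costed. Cleavage consumes roughly one ascorbate, so 0.45 mM product leaves open the possibility that the enzyme failed with reductant remaining. Fresh enzyme may then suffice, while added ascorbate can depress yield, probably through peroxide damage. Because this varies by enzyme, incubate stalled portions for about 20 hours with original doses of enzyme, ascorbate, both or neither. Budget for extra ascorbate only if it outperforms enzyme alone after correction for dilution. Then divide total reagent cost by the millimoles that the chosen treatment delivers.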